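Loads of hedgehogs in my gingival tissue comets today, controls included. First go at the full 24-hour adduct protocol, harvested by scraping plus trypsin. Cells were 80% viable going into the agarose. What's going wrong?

My best bet is harvest damage from scraping plus trypsin, with the 24 hours of repair blockers a close second, assuming your protocol uses HU/AraC. Hedgehogs in controls point to a shared step, and 80% viability doesn't clear any of them, because dye exclusion measures membranes and cells with badly broken DNA can pass. Hedgehogs don't necessarily mean apoptosis either.

Gingival tissue is tough, so it is easy to end up forcing it apart. Rinse, soak in PBS with EDTA for about 10 minutes, then try warm 0.25% trypsin for 10 to 15 minutes. Quench in cold medium with serum, release cells with a wide-bore tip and strain, without scraping. Accept a lower yield, since you only need a few thousand per gel. Work in small batches and get them into lysis promptly.

The blockers can cause heavy damage alone by stalling replication in dividing basal cells and holding background repair gaps open. If they are responsible, lower the concentrations or add them for just the last 2 to 4 hours, then check that a bulky adduct control such as BPDE still responds. The usual 1 mM HU and 10 µM AraC can be too much for differentiated bronchial cultures. Gingiva may differ, but 0.25 mM and 2.5 µM is a reasonable centre for a titration.

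Less likely is damage during slide processing. Keep the agarose at 37°C, work in dim light and run the electrophoresis cold, at about 1 V/cm for 20 minutes.

You can separate these with eight vehicle tissues: blockers or none, each harvested the old way or gently, in duplicate. Run some untreated cultured or blood cells alongside. Hedgehogs that follow scraping implicate the harvest, those that follow blockers implicate the treatment, and hedgehogs in the reference cells point to processing. Aim for mostly round nucleoids and under about 10 to 15% tail DNA without blockers. If gentle trypsin releases too little, try dispase to lift the epithelium, followed by brief trypsin.

Record today's hedgehog percentages, but don't draw treatment conclusions from them. If you included any wells without blockers, look at those first, as they may already give you the answer.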